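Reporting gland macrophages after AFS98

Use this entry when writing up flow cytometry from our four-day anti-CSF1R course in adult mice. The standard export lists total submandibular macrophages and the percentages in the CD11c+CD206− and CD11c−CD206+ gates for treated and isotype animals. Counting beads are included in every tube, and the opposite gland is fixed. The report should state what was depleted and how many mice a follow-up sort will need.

A hasty report would apply the overall drop to both subsets, although it mainly reflects the abundant, readily depleted CD11c+ cells. Sharing a developmental need for CSF1R does not guarantee equal responses to a short course.

1. Convert each gate to cells per gland using the beads. The CD206+ percentage can rise even while its numbers fall.

2. Divide treated by isotype counts to obtain each subset's retention. We must measure this ourselves because CD206+ outcomes vary between labs, from relative sparing to marked loss, for reasons still untested.

3. Stain the fixed gland for F4/80 and CD163, since cells missing from a digest may remain in tissue. Write "selective depletion" only if imaging and counts both support it.

4. Calculate mice per replicate as cells needed × safety factor ÷ (age-matched untreated sort yield × retention). Round up and report the higher subset's figure, because either may be limiting.

5. Pilot again whenever the regimen, age or tissue changes, as sparing may not carry over. Meanwhile, budget for losing 80–95% of both subsets.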